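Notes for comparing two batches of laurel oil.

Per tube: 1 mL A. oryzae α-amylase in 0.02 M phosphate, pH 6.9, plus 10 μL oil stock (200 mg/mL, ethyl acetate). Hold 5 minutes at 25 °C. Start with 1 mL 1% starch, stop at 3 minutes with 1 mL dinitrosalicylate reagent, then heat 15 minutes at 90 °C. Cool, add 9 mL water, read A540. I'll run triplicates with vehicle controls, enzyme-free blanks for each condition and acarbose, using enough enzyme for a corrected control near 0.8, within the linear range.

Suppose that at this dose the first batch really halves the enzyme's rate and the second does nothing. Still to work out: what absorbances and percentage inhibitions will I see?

The dinitrosalicylate assay was built for clear aqueous mixtures in which sugar is the main reductant, so I want to check whether an oil upsets that. Each tube gets 2 mg of oil, giving about 1 mg/mL during digestion and 0.17 mg/mL in the final 12 mL.

My first concern is that oil could add haze, colour or reducing material. To hide the first batch's effect, it would have to contribute about 0.4 absorbance units that the blank missed, and even a five-point error in inhibition needs 0.04. Hot alkali and sixfold dilution should lessen droplet scattering, and each batch has its own enzyme-free blank carrying the same oil through the same heating. The enzyme preparation could alter the emulsion slightly, but I would expect only a small mismatch unless the tubes differ visibly in cloudiness.

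Then I consider ethyl acetate. It is about 1% during preincubation and 0.5% during digestion, well within its water solubility. On heating it can hydrolyse and consume up to 0.1 mmol of hydroxide, against roughly 0.4 mmol in a usual 1 mL of reagent. The mixture stays strongly alkaline, and the vehicle control shares any effect on colour yield or enzyme activity. Neither concern should break the proportionality between rate and corrected absorbance, given that the assay is in its linear range.

I therefore expect a corrected A540 of about 0.80 for the vehicle control, 0.40 for the first batch and 0.80 for the second, with raw readings higher by their respective blanks. Using 100 × (1 − corrected sample/corrected control), that gives about 50% inhibition for the first batch and 0% for the second, which may scatter a few points either side of zero. Acarbose should lower the corrected reading according to its dose.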